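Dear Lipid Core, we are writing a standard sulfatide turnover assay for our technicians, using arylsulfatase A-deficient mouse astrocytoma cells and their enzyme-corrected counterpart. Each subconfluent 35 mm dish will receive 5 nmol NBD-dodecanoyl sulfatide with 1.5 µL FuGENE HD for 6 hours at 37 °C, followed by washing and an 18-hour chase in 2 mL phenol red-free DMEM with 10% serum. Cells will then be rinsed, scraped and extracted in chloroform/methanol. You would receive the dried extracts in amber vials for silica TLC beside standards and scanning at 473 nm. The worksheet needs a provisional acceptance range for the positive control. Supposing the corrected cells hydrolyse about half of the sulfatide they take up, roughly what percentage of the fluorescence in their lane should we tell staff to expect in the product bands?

Half hydrolysed would mean 50% of the lane only if substrate and products were detected and recovered equally. Detection is unlikely to be the difficulty, because the NBD group sits on the acyl chain, survives desulfation and should fluoresce broadly similarly in each band. Bleaching should affect the bands alike. Sulfatide stranded in FuGENE complexes could limit turnover, but the question already supposes that half is hydrolysed.

Recovery is less even. In deficient cells, the label remains on a charged lipid that tends to stay in lysosomes. In corrected cells, it passes to NBD-galactosylceramide, and the downstream enzymes can carry it on to NBD-ceramide and NBD-dodecanoic acid. These analogues move between membranes more readily than natural lipids, and the fatty acid in particular binds albumin. The cells spend 18 hours under 2 mL of medium containing 10% serum, a large reservoir of albumin and lipoproteins, and that medium is then discarded. Hydrolysis therefore makes the label more able to leave the sample. The dodecanoyl chain should be retained better than a hexanoyl chain, and some label may be reused in cellular lipids, but neither makes full retention likely over so long a chase.

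The effect on the lane could be large. Of 100 units taken up, 50 would remain as sulfatide if the substrate stayed in the cells. Purely for illustration, retaining half of the product would give 25 of 75 units, or 33%, while retaining a tenth would give 5 of 55, or 9%. Retention has not been measured, so the stated turnover cannot fix the percentage. A range centered on 50% risks failing a working positive control whose main sign of activity is a weaker sulfatide band.

Staff should be told to expect product bands well below 50%, plausibly around 10% or less and possibly barely visible. Confidence is fairly high in the direction but low in the figure, which should not be a pass criterion. Provisional acceptance should instead rest on the corrected cells retaining roughly half as much sulfatide per unit protein as deficient cells run alongside, assuming similar uptake. Before the worksheet is finalized, the chase medium from both lines should be extracted once and run beside the cell extracts to establish where the product goes.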